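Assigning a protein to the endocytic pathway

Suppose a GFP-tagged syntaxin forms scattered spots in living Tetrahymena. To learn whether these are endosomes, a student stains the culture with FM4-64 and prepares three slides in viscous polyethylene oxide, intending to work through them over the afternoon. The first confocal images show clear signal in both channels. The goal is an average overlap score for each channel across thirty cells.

The score depends on which thirty cells are chosen. While slides wait, a growing share of cells can acquire apparent multivesicular phagosomes, possibly through stress, and polyethylene oxide particularly favors this. The bodies take up FM4-64 and can pass for endosomes. If they lack syntaxin and contain a fraction f of the measured dye, the dye's score is multiplied by 1 − f. Autofluorescent bodies could raise it instead. This follows from arithmetic, while the observations themselves are only qualitative.

The student should therefore proceed as follows.

1. Follow one trial slide to set a working lifetime and a rejection rule, then mount each sample just before use.
2. Hide GFP and inspect every cell from top to bottom for stained, phagosome-sized bodies containing smaller vesicles. Ordinary food vacuoles and posterior endosome clumps are acceptable.
3. Photograph only cells with few or no multivesicular bodies, noting rejections and slide age.
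4. Threshold the channels separately, and divide each channel's intensity in shared pixels by its intensity in its own mask.

Plotting scores against slide age helps reveal remaining drift.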